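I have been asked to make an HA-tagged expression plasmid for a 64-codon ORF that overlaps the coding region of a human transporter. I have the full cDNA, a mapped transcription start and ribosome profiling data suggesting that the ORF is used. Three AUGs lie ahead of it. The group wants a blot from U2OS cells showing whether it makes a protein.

Normally I would clone just the ORF and Kozak context, but ribosomes might scan past that isolated start, leaving a misleading blank. Native upstream sequence can help enough to outweigh those three AUGs. The evidence is slim, so I will test it by building the minimal version, one with the entire native leader, and one with that leader's AUGs mutated. I will compare protein and mRNA after plasmid transfection. Shortcuts could mislead me, since the leader's advantage can fade with delivered mRNA and flip in cell-free translation.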